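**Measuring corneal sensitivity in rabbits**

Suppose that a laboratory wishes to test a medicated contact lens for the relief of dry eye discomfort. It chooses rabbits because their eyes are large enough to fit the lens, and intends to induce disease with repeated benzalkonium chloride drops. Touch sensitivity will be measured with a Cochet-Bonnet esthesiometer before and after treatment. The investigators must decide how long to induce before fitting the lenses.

Most investigators would induce for a week or two and start once the eyes look diseased. A damaged cornea, however, need not be a tender one. Young male albino guinea pigs given continuous 0.2% benzalkonium chloride plus scopolamine are hypersensitive by day 21, yet practical experience shows that they are almost numb around day 10. Whether rabbits on drops alone do the same has to be found out.

Run a small pilot with saline controls, under veterinary monitoring and with humane endpoints set in advance. Maintain dosing as welfare allows. Record slit-lamp findings and masked filament thresholds on days 0, 7, 10, 14, 21, 28 and 35, touching only unulcerated areas and noting absent responses. This detects a numb phase without explaining it, and early numbness should not be assumed permanent.

Hypersensitivity shows as blinking at a longer, softer filament than in controls. If it never appears or does not persist, revise the model. If it holds, take future baselines from its onset, even before day 21, once ulcers have largely healed, and continue induction during lens wear.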